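Counting macrophages in a mouse's inflamed abdomen is meant to reveal how well they migrate. Yet sluggish cells can reach normal numbers, possibly because they both arrive and depart slowly. The defect shows when exit is triggered over a few hours.

Chemists seeking the metabolite behind a drug's effect meet a related difficulty. The right molecule can decline within cells, perhaps through export, and so be passed over. Neither head count nor concentration tells you the traffic, which brings me to your question.

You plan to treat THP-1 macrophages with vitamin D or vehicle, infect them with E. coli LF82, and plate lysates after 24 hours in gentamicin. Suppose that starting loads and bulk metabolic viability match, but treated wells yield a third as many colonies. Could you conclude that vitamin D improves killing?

You too would be sampling one side of a boundary, where departure and destruction look alike. Your bacteria, like the migrating cells or the metabolite, can move out, and gentamicin then kills them. If treatment increases exit, you would overrate its benefit. Normal viability won't exclude this, since a few dying macrophages can eject bacteria unnoticed.

Before claiming better killing, wash both groups twice and give them two antibiotic-free hours. Plate supernatants and lysates, sampling several such windows in separate wells. Low retention with low release would support your interpretation. Also watch for bacterial division in each assay medium under a microscope, because optical density can miss its onset, and shorten the window if you see any.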